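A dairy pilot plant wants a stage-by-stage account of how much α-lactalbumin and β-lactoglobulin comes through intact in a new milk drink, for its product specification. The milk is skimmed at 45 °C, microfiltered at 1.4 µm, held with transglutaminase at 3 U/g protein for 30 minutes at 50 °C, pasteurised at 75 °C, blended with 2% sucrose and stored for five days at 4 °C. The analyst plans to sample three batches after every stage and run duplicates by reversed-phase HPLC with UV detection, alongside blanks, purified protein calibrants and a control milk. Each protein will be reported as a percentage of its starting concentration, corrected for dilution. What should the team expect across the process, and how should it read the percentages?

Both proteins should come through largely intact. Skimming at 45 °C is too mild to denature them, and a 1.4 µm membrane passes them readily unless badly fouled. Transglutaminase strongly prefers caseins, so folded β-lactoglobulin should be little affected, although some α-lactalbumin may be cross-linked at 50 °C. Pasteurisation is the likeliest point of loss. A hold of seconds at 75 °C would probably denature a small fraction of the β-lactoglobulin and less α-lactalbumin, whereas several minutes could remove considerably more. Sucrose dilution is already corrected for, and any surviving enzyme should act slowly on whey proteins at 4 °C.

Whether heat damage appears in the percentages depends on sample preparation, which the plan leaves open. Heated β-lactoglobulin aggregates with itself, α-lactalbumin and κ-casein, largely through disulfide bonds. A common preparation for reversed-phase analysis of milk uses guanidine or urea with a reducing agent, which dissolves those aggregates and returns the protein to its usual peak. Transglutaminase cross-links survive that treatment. Where, then, do the cross-linked products appear in the chromatogram? They are absent from the blanks, calibrants and control milk, so nothing in the plan shows that they separate from the whey peaks. Casein is about four times as abundant as whey protein, and a small share eluting in the wrong place could hide a real loss. From the enzyme stage onward, a rise beyond replicate scatter would signal interference, since the enzyme cannot make whey protein. A steady value could mean that loss and overlap have cancelled.

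The team should keep its sampling scheme and inject pH 4.6 supernatants to exclude heat-denatured protein. Some cross-linked material might stay soluble, so it should also run each stage's milk and supernatant on non-reducing SDS-PAGE with calibrated densitometry, which separates monomers from polymers by size. Fading monomer bands indicate loss whatever the peaks show. Percentages should enter the specification only where the two methods agree, with preservation otherwise reported as unconfirmed.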